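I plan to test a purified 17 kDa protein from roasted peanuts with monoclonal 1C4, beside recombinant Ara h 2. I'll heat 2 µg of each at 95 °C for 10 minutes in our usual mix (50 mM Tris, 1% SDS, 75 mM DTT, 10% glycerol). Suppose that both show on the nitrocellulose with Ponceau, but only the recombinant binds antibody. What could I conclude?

Best answer: Most people would worry that so small a protein had passed through the membrane, but the Ponceau band would dispose of that.

A subtler issue is that the control and the unknown come from different sources. A detector with one recognition site can accept the standard and ignore another form of the same molecule. With 1C4, natural Ara h 2 from roasted peanuts can stay blank beside a positive recombinant, and so be mistaken for a different protein.

That failure requires a non-reduced sample, however. Your mix contains 75 mM DTT, and after heating in it both natural and recombinant Ara h 2 are detected at this load. Go ahead as planned and read the blank in the ordinary way: the lane contains no detectable Ara h 2, and your main band is very probably another protein.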